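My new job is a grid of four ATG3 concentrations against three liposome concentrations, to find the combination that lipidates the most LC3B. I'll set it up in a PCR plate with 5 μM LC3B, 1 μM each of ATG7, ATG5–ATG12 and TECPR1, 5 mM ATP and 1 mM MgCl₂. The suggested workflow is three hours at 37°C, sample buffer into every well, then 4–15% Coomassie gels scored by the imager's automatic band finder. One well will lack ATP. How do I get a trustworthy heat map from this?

I have to spin down the liposomes before any sample buffer touches these reactions. With this mixture, ATG7 and ATP give a soluble LC3B species at the same gel position as LC3B-II. The band finder would merge the two, overstating lipidation and possibly crediting wells that have none. The well without ATP would look reassuring either way, since neither species forms there.

First I'll add a row without ATG3, one well for each liposome concentration. Those wells can't lipidate LC3B but will still make the soluble species. The no-ATP well can stay too.

After the incubation, I'll move every reaction and control into ultracentrifuge tubes, keeping them free of detergent. A run of 15 minutes at 68,000 rpm in a TLA100.1 rotor is a suitable starting point. I'll stagger the reactions if I need more than one run, so that each gets the same incubation.

Next I'll draw off each supernatant completely and save it. It carries LC3B-I and the soluble fast species, whereas the pellet carries LC3B-II. Any membranes that stay suspended would pull my estimate down, so if they pellet badly I'll try spinning longer or floating them.

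I'll make each pellet and its supernatant up to an identical volume in sample buffer, load equal volumes in neighboring lanes and stain with Coomassie. That way the two lanes represent equal portions of one well.

I'll export the raw intensities instead of the software's per-lane percentages. For each well, I need 100 × fast pellet band / the sum of every LC3B band in its two lanes. The supernatant's fast band counts toward that sum only.

Finally, since protein in a pellet isn't necessarily lipidated, I'll subtract the no-ATG3 percentage for the same liposome concentration. Those corrected numbers go into the heat map, and I'll pick the best combination from them.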